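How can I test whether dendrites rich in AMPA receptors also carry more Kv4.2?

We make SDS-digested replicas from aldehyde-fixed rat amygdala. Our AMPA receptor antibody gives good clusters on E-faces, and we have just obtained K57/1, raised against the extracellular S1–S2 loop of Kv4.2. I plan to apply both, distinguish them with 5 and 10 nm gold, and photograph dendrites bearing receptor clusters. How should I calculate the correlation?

Best answer: Collect matched complementary replicas first. Despite its immunogen, K57/1 labels the cytoplasmic side, the P-face, in fixed rodent amygdala. Your E-face photographs could miss essentially all its signal, leaving you correlating receptors with background. Locate each dendrite in both halves, then measure receptor density on its E-face and Kv4.2 density on the matching P-face. Calculate a rank correlation of these pairs within each animal. Evidence for this reversal is limited and qualitative, so begin by inspecting both faces in your preparation, and check specificity on identically processed knockout mouse tissue.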